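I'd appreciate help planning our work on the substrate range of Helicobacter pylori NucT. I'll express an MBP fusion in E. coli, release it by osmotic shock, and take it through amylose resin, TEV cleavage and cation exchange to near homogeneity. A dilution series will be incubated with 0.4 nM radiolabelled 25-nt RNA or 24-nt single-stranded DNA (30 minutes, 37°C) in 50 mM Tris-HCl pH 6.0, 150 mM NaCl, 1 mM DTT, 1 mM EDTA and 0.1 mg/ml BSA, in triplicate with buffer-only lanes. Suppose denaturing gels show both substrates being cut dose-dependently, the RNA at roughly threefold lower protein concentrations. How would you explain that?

Let's start with what can cut nucleic acid in this buffer. We have EDTA and no added divalent metal, which silences most host DNases, including periplasmic endonuclease I. NucT belongs to the phospholipase D family of nucleases, which use histidines to attack the phosphodiester and need no metal. So we can comfortably assign the DNA cleavage to NucT. That chemistry has no requirement for a particular sugar, so we would expect it to work on RNA too.

Could the RNA cleavage nevertheless come from a passenger? E. coli RNase I is the serious candidate, because osmotic shock releases it and it works in EDTA. Our buffer-only lanes wouldn't reveal it, and a contaminant would dilute along with NucT, so dose dependence doesn't exclude it either.

Now let's size that up. RNase I has no particular affinity for amylose, so most should wash away, and the remainder would have to follow cleaved NucT through cation exchange. A trace invisible on a stained gel can still be active, especially if we need a lot of protein to see cutting. However, that trace would have to outpace NucT's own RNA cleavage and also happen to land within threefold of its DNA activity. Contamination could fall anywhere across orders of magnitude, whereas similar potencies are just what we expect from one active site handling two similar single strands.

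We should therefore read this as NucT being a metal-independent nuclease that cuts both RNA and single-stranded DNA, with a modest preference for this RNA at pH 6.0. Since the oligonucleotides may differ in sequence and folding, threefold doesn't establish a general RNA preference, and we would compare sequence-matched substrates in time courses before claiming one. An identically purified mutant of the catalytic histidine would confirm the assignment, and we should expect it to lose both activities.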